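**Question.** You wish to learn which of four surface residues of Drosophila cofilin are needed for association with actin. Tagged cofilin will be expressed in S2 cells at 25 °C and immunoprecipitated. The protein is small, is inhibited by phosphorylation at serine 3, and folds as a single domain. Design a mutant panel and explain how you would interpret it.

**Model answer.** Any such panel infers a residue's job from what fails when it is replaced. Since one replacement can upset several linked processes, the intended one may receive too much credit. Removing the aromatic residues from TDP43's disordered segments, for example, blocks droplets but separately harms splicing, making droplets seem essential to it.

Here a substitution might increase serine 3 phosphorylation, which suppresses actin binding, and so pass for a lost contact. That needs testing in cofilin, but GEF-H1 sets a precedent: S399A loses its partner IKKε because phosphorylation rises at the remote inhibitory site S886.

I would therefore make each alanine substitution with serine 3 both intact and changed to alanine. With wild type and S3A, that gives ten constructs. I would measure actin and phospho-serine 3 per unit of precipitated cofilin, comparing singles with wild type and doubles with S3A. Increased phosphorylation with rescue in the double would suggest regulation. Loss on both backgrounds would support a contact, once misfolding was excluded.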